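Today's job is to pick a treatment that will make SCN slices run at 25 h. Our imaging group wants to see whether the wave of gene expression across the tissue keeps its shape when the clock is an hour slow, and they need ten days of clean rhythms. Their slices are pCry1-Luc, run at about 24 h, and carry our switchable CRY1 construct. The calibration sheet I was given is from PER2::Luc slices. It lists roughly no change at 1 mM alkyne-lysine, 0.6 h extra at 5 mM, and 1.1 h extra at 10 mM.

The sheet points to 10 mM, but it describes a clock with luciferase attached to PER2, which CRY1 binds. The imaging slices have ordinary PER2, and I should expect the same induction to push them further.

If I add 0.7–1 h to each entry, I get periods of 24.7–25 h at 1 mM, 25.3–25.6 h at 5 mM, and 25.8–26.1 h at 10 mM. So my best candidate is the dose that looks useless on the sheet. The top dose could give twice the slowing they asked for, and might damp the signal too much to map a wave.

I can't promise those periods. There is little evidence behind the correction, and other differences between the lines could contribute. I'll try vehicle and 1, 2 and 5 mM in both lines from a single virus lot, fit the period over several cycles, and choose whichever brings pCry1-Luc closest to 25 h. Before handing over the recipe, I'll check that washout restores the period and that calcium rhythms in those slices slow as well.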